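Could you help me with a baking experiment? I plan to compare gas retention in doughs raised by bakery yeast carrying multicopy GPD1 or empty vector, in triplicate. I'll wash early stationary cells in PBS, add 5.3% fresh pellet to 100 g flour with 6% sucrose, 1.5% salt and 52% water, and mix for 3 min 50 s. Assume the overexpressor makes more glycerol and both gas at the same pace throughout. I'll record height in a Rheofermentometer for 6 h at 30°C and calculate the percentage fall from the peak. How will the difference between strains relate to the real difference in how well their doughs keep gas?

Let's start with what holds the piston up. The dough is confined in a basket and its solids and liquid barely change volume, so changes in height mostly follow gas produced minus gas lost. We get a peak when losses catch up with production, and a fall when they exceed it.

We might worry that GPD1 changes fermentation rate, since making glycerol diverts sugar. A dough that stopped gassing earlier could sink earlier without being any leakier. But that requires different production curves, and we have assumed the same pace throughout. With this much yeast, gassing will probably slow within six hours as sugar runs low, but it will slow equally in both doughs, helping to expose any difference in leakage.

Could glycerol instead soften the dough and lower the piston without any gas escaping? To mislead us, it would have to push an appreciable volume of dough around the piston, or change its shape substantially. Once the dough fills the basket's width, that should be a small effect. If softening makes bubbles rupture and vent, we are seeing a real loss of retention.

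So we should expect the strain difference to reflect the real retention difference in direction, with the better-retaining dough falling less from its peak. If the extra glycerol helps, that will be the overexpressor. We should treat percentage fall as a comparative index, since it omits leakage before the peak, and half the fall need not mean half the gas lost. Reporting peak and final heights alongside it will complete the picture.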